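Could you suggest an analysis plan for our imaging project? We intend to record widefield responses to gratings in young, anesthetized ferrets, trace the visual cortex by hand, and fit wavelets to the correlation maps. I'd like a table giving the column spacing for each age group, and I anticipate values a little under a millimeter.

Give that table a control column, because even a featureless map returns about 0.9 mm from this fit. Set every pixel within each ferret's traced region to one constant correlation, then analyze it exactly as you do the data. Within each age group, compare real and control wavelengths with a paired test, listing both and the confidence interval of the difference. Examine the real maps for repeating patches too. Enter a spacing only for groups that have patches and differ from their controls. Elsewhere, write "could not be established," without claiming that columns are absent.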